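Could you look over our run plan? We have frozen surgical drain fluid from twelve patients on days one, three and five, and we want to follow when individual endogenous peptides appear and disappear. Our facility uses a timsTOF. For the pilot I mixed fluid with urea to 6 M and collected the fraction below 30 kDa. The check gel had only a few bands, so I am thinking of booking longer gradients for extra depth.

Redo the pilot with 0.05% RapiGest or 0.1% trifluoroacetic acid in the urea before filtration. With urea alone, many peptides fail to reach the filtrate, and no gradient or analyser can retrieve them.

Test both additives against your current buffer on one drain sample. For each condition, combine 100 µL of fluid with 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4, treating the additive percentages as final concentrations. Allow 30 minutes at room temperature, then centrifuge through rinsed 30 kDa regenerated cellulose at 14,000 g for 30 minutes. Collect a 100 µL buffer wash in the same tube.

Look for extra bands by silver staining, then acidify, desalt and inject without digestion. The size of the gain on your instrument is uncertain, so count unique peptides under identical settings and use the winning buffer at every time point.

Finally, replicate both preparations and injections. Duplicates may share little more than half their identifications, which could easily look like peptides disappearing between days.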